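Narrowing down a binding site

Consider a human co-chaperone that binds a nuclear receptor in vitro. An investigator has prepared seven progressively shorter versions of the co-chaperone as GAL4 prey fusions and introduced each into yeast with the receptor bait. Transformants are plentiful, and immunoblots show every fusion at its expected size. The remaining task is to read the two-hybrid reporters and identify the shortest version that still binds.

A boundary is set by the first construct that fails, so that failure must be trustworthy. Spotting a few colonies, or a mixture, cannot ensure this. Even with real binding, 80–95% of co-transformants may stay silent. Small samples then miss the responders, while mixtures obscure their frequency.

Whether this is widespread is unknown, so begin by measuring the full-length construct's responding fraction, p. Finding at least one responder with 95% probability requires ln(0.05)/ln(1 − p) colonies. In practice, examine 50–100 per construct, one by one, and 100 at the apparent boundary.

Transfer each colony lightly to a plasmid-selective grid and to an X-α-Gal grid that also lacks histidine and adenine. Give both empty-vector controls identical numbers and treatment. Read the grids together after three to five days, expressing growing blue patches as a fraction of viable ones.

A truncation retains the interaction if Fisher's exact test shows an excess over controls in independent transformations. An empty grid only limits the fraction to roughly 3/n for n colonies. Verify sparse positives by pull-down, remembering that frequency does not measure affinity.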